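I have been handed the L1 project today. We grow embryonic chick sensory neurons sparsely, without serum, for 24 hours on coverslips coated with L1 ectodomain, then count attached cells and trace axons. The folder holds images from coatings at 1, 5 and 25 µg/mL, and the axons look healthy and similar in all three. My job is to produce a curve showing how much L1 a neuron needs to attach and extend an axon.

What is my zero? Even in cultures this sparse and brief, glass supports growth, apparently through proteins the cells shed. That could hide L1's effect, so more coating concentrations won't settle anything. Above all, I need a background that cells cannot grip.

I'll order hexagonal arrays of 5 nm gold dots spaced 30, 55, 70, 85 and 140 nm apart and verify them by electron microscopy. Assuming one protein per dot, density per µm² is 1.155 × 10⁶/d², with d in nanometers.

I'll passivate the intervening glass with polyethylene glycol (PEG) silane, put thiol-nitrilotriacetic acid on the gold and load it with nickel. L1 needs a membrane-proximal His tag so that it faces outward. It goes on at 1 µg/mL in PBS overnight at 4°C, followed by five 15-minute washes.

PEG alone must stay essentially empty, and staining and axons must stop at the pattern's edge. I'll plot attachment and length separately. Labs report mixed results on this masking, so I'll check our own background on bare glass, with laminin as my positive control.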